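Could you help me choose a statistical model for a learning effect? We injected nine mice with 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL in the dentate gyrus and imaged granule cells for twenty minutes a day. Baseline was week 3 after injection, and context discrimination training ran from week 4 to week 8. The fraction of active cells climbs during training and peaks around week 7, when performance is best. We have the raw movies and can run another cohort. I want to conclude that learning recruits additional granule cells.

No model can support that conclusion from these data alone. GCaMP6s expressed this strongly raises granule cell excitability and can cause generalized seizures, typically 6–8 weeks after injection. Your training stage is confounded with expression time, so the indicator could be producing the apparent recruitment.

1. Replot each mouse against days since injection, and average the fluorescence over each whole field. Look for very large events with a slow build-up, a rapid rise, a long plateau and a decline. Twenty clean minutes a day does not exclude seizures, and neither does a normal EEG taken now, because they tend to subside.

2. Repeat the experiment with GCaMP6f. This is the change that matters most. It misses more small events, but at comparable doses it rarely provokes seizures.

3. Pilot a dilution series first, with the implant and for the full eight weeks. Use the lowest dose that yields usable signals. Changing the promoter is not a dependable substitute.

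4. Collect 24–48 hours of EEG, EMG and video each week from pilot mice and GFP controls. Compute 19–23 Hz power in 5-second windows advanced by 2 seconds, mark excursions above 2–3 standard deviations, and confirm them by eye.

5. Include untrained mice that receive the same virus, dose and implant, and image them on the same days after injection.

6. Report every affected animal in both cohorts, and analyze those animals separately. Deleting only the seizure frames would leave the underlying excitability in your data.

7. For each mouse, subtract the baseline active fraction from the later value. Your learning estimate is the mean change in trained mice minus the mean change in untrained mice, with the mouse as the unit of replication.

The evidence for this hazard is limited, and its effect on learning is unknown. Your result may be real, and the untrained group will help you find out.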